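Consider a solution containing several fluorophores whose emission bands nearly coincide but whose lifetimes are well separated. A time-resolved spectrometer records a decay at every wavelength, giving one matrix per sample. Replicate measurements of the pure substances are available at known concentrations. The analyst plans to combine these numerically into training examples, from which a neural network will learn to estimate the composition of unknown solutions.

The choice of scaling deserves particular care. With one factor per matrix, the network can pass synthetic validation yet overlook a minor constituent of real solutions, probably because the intensity pattern across wavelengths misleads it.

Correct the background, retain 10 ns from each peak, and bin to 100 ps and about 1 nm. Divide the references by concentration and sum them in fraction steps of 0.1 over all replicate combinations. Only then discard the dim channels and scale every remaining decay to a height of 1. Treat measured solutions identically. This sacrifices spectral shape and amplifies noise at low counts.

The correction is established only for aqueous, elastin-rich mixtures of elastin, FAD and riboflavin on one spectrometer. Elsewhere, train with both scalings, each with and without dim channels. Compare them on three to five known real mixtures, including one with a minor constituent and one with a different dominant constituent, and confirm the winner on a fresh mixture. Use per-channel scaling without dim channels unless whole-matrix scaling proves accurate across the working range.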